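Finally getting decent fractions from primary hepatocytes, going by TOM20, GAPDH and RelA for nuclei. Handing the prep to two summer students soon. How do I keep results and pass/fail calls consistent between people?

Replace RelA before you hand this over. It is mostly cytoplasmic in resting hepatocytes, moves into nuclei with stress, and can enter mitochondria, so it can't reliably show nuclear contamination. Avoid c-Jun and Jun-D too, since they reside in mitochondria in some cells and could make a clean prep fail. Use histone H3 and lamin B1, and recheck your good preps with them. Keep TOM20 and GAPDH, and add calnexin if ER carryover matters.

1. Write a one-page protocol fixing cell number, buffer volume, pestle, stroke count and time on ice. Give spins in g, name the centrifuge, and include pellet photos.
2. Set a starting viability cutoff, typically 85%, so poor isolations aren't mistaken for poor technique.
3. Have everyone blot homogenate, nuclear, cytosolic and mitochondrial fractions at equal protein, say 10 µg, with unsaturated exposures. Freeze single-use aliquots of a good prep now to run on every gel.
4. Set numerical limits from three to five good preps. Reasonable starting points are TOM20 enriched at least twofold over homogenate, with H3 and GAPDH below 5% of their nuclear and cytosolic signals. H3 should be strong in the nuclear lane and at most barely visible in the mitochondrial lane on a long exposure.
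5. Have each student work alongside you from the same cell suspension until they pass twice running.
6. Score coded blots independently and log every prep, including failures.

If one person's results drift, watch their homogenizing and supernatant transfers first, since hands differ most there.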